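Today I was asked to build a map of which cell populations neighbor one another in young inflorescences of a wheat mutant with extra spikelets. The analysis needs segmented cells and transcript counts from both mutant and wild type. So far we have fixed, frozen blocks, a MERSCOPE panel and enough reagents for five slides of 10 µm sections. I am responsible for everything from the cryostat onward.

Ordinarily I'd image only transparent sections, but that could leave me nothing to map: good wheat sections stay visible, probably because their walls remain. I'll limit proteinase K to one day at 47 °C, then park the slides enzyme-free at 37 °C for one to four days. I'll track autofluorescence at constant settings on either side of a 3–8 hour prehybridization bleach and on run day, adding 3 hours if needed. Lower background and crisp DAPI nuclei will mean go. With no established cutoff, I'll verify decoded counts and markers before computing neighborhoods.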